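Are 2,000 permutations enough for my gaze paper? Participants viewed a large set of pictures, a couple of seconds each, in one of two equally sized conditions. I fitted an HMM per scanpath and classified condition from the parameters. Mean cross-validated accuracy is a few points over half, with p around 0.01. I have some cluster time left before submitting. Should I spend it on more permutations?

Spend it on refitting every HMM under at least ten seeds, chosen up front, and rerunning the entire analysis for each. With short scanpaths, initialization alone can shift mean accuracy by a few points, even across many pictures, and that is your whole margin. Extra permutations only sharpen the p-value for the fits you happened to get.

Keep state count and ordering the same throughout. Use one principal component unless nested cross-validation supports more. Within each picture, fit the scaler, components and classifier on training folds only, without scaling by condition. Then run your 2,000 permutations per seed, moving whole participants' labels and cross-validating again. Look at where they center: anything far above 50% means you should check for leakage.

Publish one row per seed, giving mean and median accuracy, permuted accuracy and p, and don't headline the winner. If the rows disagree on significance, say the result is fragile. If they agree, it is computationally stable, though still unreplicated. Multiple restarts might help, but you would need to confirm that across seeds too.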